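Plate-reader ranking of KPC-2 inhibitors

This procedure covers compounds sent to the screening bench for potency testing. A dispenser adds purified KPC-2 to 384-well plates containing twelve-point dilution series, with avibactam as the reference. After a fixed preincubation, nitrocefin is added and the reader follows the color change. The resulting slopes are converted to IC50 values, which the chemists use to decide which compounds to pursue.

The customary diluent is 50 mM phosphate, but phosphate competitively inhibits KPC-2 (Ki about 7 mM), inflating Km and IC50 severalfold while curves look normal.

1. Use 10 mM HEPES, 150 mM NaCl and 0.1 mg/mL BSA, pH 7.0, because dilute HEPES barely competes.
2. Limit phosphate carryover to under 0.5 mM per well, which keeps bias below 10%.
3. Run nitrocefin saturation curves across 10 to 100 mM buffer, matching ionic strength with NaCl because salt also alters rates. Rising Km with unchanged kcat reveals interference.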